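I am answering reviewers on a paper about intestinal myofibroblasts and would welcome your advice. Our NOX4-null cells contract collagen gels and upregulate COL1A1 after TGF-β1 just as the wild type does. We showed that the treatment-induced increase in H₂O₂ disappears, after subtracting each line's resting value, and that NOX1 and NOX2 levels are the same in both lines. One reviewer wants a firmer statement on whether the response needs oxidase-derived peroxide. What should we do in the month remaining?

An intact phenotype with no peroxide increment can result from cells already producing plenty at rest. After NOX4 deletion, NOX1 can sustain a baseline above wild type without any change in its own abundance, accompanied by more of the p22phox subunit that both enzymes use. Your subtraction would have removed exactly that signal.

Spend the first day restoring the resting values. Divide the amount of H₂O₂ by milligrams of protein and by assay hours, and compare both lines, treated and untreated. This comparison matters most, because null cells that stay high were never deprived of peroxide.

During the first week, immunoblot p22phox and examine NOXO1, NOXA1 and RAC1. Then apply NOX1 siRNA or control siRNA to the null cells, confirm knockdown, and repeat the peroxide, COL1A1 and gel assays. If output and induction fall together, confirm with single and paired knockdowns in unedited cells and a second line before claiming redundancy.

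Published results conflict, and this may not apply to the intestine, so let your own measurements decide. Claim independence only if the response persists with output clearly suppressed.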